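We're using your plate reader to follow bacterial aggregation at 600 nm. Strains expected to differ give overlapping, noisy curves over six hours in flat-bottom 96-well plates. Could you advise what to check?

The likeliest cause is the measurement geometry. The reader looks vertically through each well, so settled cells stay in the light path. The OD may barely fall, and clumps drifting through the beam add noise.

To check, stand two contrasting strains in tubes at an OD600 of 0.6 to 1.0. At 0, 1, 3 and 6 hours, transfer 100 µL from just below the surface to a plate and read it. If they separate, use this method, with a deep-well block for larger sets. Calculate percent aggregation as 100 × (1 − final OD/starting OD) after subtracting blanks. An undisturbed cuvette in a spectrophotometer also works and gives continuous curves.

Next, check that shaking is off, although plate movement alone can disturb settling. Look for lid condensation, bubbles and evaporation too. Let the plate and liquids reach reading temperature first, and fill the outer wells with buffer. If your cells are in growth medium, wash them into PBS so that growth cannot mask settling.

Noisy buffer-only wells point to these plate effects or the instrument. If an empty plate also reads erratically, please send us the raw data and settings. If blanks are steady but the strains overlap even in tubes, check for clumps under a microscope and revisit culture age and buffer, since the strains may not differ under these conditions.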